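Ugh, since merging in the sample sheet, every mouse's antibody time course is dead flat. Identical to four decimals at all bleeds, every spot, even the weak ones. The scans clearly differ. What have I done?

You've most likely joined on mouse ID alone, so every scan from a mouse got matched to every one of its bleed dates. When a later step averaged the replicates, each bleed received the mean of the same set of scans. Agreement to four decimals, even in weak spots, means the same numbers are being reused, and your raw data should be fine.

Count the rows immediately before and after the merge. With five bleeds per mouse, this mistake gives you five times as many. Then pull out one spot for one mouse, before any averaging, with the source filename showing. You'll probably see each file listed under every bleed.

To fix it, reload the raw exports and join on whatever uniquely identifies an array, usually filename or slide barcode plus pad. The sample sheet needs exactly one row per array, giving its mouse and bleed. In dplyr, use left_join(spots, sheet, by = c("slide", "pad"), relationship = "many-to-one"), with your own column names. In pandas, add validate="many_to_one" to the merge. Both will stop with an error if the sheet's keys are duplicated. Don't just drop duplicates from the merged table, because that can keep the wrong pairings.

If the row count didn't grow, look at the filenames in that same small extract. One file repeated across all bleeds means either that a lookup such as match() or VLOOKUP is returning the first hit for each mouse, or that a filename was filled down in the sheet. Correct the sheet or look up by the full key. If the files and values are still distinct after merging, the flattening happens later, probably in a grouped mean or normalisation that leaves out bleed. Follow that one spot through each step until its values become identical, and fix the grouping there.

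Once it's repaired, check two bleeds from one mouse by hand against the original exports, and regenerate anything saved since the merge.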